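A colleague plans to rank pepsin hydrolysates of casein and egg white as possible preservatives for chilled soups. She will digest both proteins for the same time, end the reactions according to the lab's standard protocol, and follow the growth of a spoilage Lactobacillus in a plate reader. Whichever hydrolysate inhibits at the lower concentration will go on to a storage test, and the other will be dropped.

The standard stop, 80 °C for 15 minutes, could distort her ranking. Bovine lactoferrin digest stopped this way is about twentyfold weaker against one Latilactobacillus sakei strain than digest stopped by raising the pH. Her proteins may or may not share that behavior. She should split independent digests, take half gradually to pH 8.0 with 1 M NaOH, heat and cool the rest, and match pH, salt and volume. If unheated halves inhibit and an enzyme and salt blank does not, agreement within twofold permits heating. Until then, she should rank the unheated hydrolysates.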